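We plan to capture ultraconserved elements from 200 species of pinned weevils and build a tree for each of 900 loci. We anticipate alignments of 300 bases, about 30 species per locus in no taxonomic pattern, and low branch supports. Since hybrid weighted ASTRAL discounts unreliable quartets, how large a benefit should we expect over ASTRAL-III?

**Best answer:** Your data are difficult in two ways, being both noisy and very incomplete, and you have picked a tool for the first. An advantage against one difficulty doesn't always survive when another becomes extreme.

The low supports argue for weighting, but 30 species out of 200 leaves 85% missing. With single-copy gene trees, hybrid weighted ASTRAL outperforms ASTRAL-III at 20–60% random absence and can do worse at 80%, even when the gene trees are quite inaccurate. This has no established explanation. You might therefore get no benefit, and prefer a poorer weevil tree because it came from the supposedly better program.

For ultraconserved elements that is a suspicion. The evidence is limited to simulation, and having many loci could change the ranking.

Once the alignments exist, count the missing species per locus and confirm that they are scattered, since clade-bound loci favour support-weighted ASTRID, though it is untested in that pattern beyond about 46% missing. If scattered absences reach roughly 80%, run Asteroid and unweighted ASTER alongside ASTRAL-III on the original locus trees. Above 90%, ASTRAL-III can falter too, so add Asteroid's splits to its search. To find out whether weighting helps you, simulate loci on a plausible species tree, impose your own gaps, and re-estimate trees and supports from the reduced alignments. Then compare all four methods' Robinson–Foulds errors across paired replicates.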